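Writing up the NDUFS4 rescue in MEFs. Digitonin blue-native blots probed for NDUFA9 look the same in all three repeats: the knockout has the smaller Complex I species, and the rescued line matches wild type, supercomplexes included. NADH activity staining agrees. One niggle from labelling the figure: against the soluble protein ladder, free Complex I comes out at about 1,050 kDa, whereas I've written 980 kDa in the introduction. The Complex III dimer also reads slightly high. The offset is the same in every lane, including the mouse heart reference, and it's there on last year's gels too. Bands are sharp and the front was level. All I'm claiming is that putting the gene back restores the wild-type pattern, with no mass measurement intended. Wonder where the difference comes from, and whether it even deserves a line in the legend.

The difference almost certainly comes from the ladder. Membrane complexes carry bound lipid, digitonin and Coomassie, and differ in shape from soluble standards, so the two don't fall on the same calibration curve. An apparent 1,050 kDa is only about 7% above 980 kDa, which is unremarkable for a blue-native gel. Complex III reading high, and the same offset in heart and on last year's gels, are just what I'd expect.

Nothing needs fixing or repeating. My claim rests on comparing lanes within a gel, and the rescue matches wild type in all three repeats, backed by activity staining. The 980 kDa can stay in the introduction, since it describes the mass of the complex itself.

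I'll label the bands by identity (supercomplexes, free Complex I and the smaller knockout species) and leave the ladder ticks where they actually ran. A legend line is optional, but with the ladder showing, one sentence saves a reader the same niggle: "Positions of soluble native markers are shown as an approximate guide; complexes were assigned by immunoreactivity and comigration with mouse heart mitochondrial complexes." Then I can get on with the write-up.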